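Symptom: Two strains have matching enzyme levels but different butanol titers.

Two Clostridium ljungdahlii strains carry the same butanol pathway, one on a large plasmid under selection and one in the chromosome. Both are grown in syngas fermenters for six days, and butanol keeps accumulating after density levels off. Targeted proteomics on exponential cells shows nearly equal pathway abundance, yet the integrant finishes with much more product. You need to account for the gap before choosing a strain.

Most people first rerun the proteomics with more exponential replicates. That sharpens a measurement taken before the strains may have diverged. Plasmid expression can fall by stationary phase even under selection, while an integrated copy may hold or rise. Such late changes can be what separates producers.

Move the harvest instead.

1. Use pilot density, pH and product curves to locate each strain's plateau.
2. Harvest triplicates as each enters stationary phase, with gas still available and before density falls. Add an early exponential harvest if affordable.
3. Match pH control and, where resistance allows, antibiotic exposure. The drug itself may explain part of the gap.
4. Quantify enzymes against peptide standards, per microgram of soluble protein, and total them by operon and pathway.
5. With both harvests, divide late abundance by early abundance. A ratio clearly below one means fading expression. Check low expressers for plasmid loss or deletions.

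The evidence linking fading to low titer is limited and correlative, so choose by final titer if the rankings disagree.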